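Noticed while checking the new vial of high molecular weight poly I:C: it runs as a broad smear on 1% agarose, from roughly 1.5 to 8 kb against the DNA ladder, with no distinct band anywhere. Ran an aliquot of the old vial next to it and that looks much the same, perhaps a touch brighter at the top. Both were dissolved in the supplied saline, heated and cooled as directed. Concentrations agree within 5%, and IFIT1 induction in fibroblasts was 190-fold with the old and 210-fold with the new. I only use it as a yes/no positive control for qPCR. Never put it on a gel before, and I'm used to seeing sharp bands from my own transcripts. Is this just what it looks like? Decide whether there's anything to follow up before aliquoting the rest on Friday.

Yes, that is just what it looks like, and there is nothing to follow up. High molecular weight poly I:C is made by annealing enzymatically synthesised strands of mixed length, so it has no single size to give a band as your templated transcripts do. A smear from 1.5 to 8 kb is the expected range.

The slightly brighter top in the old vial is well within loading or batch variation. Your concentrations agree, and 190-fold versus 210-fold induction amounts to about 0.15 of a cycle, which is ordinary qPCR noise.

Go ahead on Friday. Make single-use aliquots in RNase-free tubes, label them with the lot and concentration, store them at −20 °C and keep using your usual dose.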